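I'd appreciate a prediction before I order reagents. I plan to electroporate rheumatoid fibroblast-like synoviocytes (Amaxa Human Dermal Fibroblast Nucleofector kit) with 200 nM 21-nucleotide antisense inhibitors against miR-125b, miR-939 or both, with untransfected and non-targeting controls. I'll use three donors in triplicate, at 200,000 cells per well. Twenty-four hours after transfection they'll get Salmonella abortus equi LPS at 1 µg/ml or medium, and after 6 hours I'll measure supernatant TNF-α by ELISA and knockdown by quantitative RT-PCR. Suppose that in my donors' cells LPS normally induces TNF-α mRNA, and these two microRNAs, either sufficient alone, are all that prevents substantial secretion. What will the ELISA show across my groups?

I'll start with the logic. If either microRNA alone is enough to prevent secretion, blocking one leaves the other in control. Blocking both releases the brake, but LPS is still needed to supply the message.

My first worry is what the pulse and nucleofection solution do besides delivering oligonucleotide. They will kill some cells and briefly stress the rest. To erase the result, though, they would have to remove most cells or leave the survivors unresponsive a day later. Fibroblast-like cells generally tolerate this treatment and reattach within that time, so I expect at most a smaller signal. As a rough estimate, 100,000 survivors in 0.5 ml would need to release only 0.1 fg each to reach 20 pg/ml, which a typical ELISA detects. Measuring LPS-induced TNF-α mRNA in the non-targeting wells would confirm that they still respond.

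Next I wonder whether the oligonucleotides could stimulate innate sensors themselves. Short single strands, particularly with the usual 2′-O-methyl or locked modifications, are unlikely to do much in these cells, and the non-targeting and medium-only wells would expose a substantial effect. With stabilized inhibitors, 200 nM should remain effective over the 30 hours. They can sequester microRNA without destroying it, and can interfere with the RT-PCR, so I would treat the apparent knockdown as only an approximate guide to inhibition.

On your assumptions, I predict a clear rise in TNF-α only in cells given both inhibitors plus LPS. Untransfected, non-targeting and single-inhibitor cells should stay near background even with LPS, as should all medium-only groups, including the double inhibitor. Six hours is a reasonable collection time, and the amount secreted will probably vary among donors while the pattern holds.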